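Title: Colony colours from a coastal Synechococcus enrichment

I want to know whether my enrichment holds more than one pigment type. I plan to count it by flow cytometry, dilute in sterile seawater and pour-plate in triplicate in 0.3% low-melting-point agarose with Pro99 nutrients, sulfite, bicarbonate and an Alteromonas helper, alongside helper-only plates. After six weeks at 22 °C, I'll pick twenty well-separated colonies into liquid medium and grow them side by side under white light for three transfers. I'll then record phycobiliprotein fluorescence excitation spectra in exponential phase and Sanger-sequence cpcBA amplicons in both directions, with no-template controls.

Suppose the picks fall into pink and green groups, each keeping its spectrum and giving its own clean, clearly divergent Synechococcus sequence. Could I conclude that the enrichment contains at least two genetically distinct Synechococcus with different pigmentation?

Between the enrichment and the final sequences, many cells will drop out. Some Synechococcus will not grow in agarose even with sulfite and a helper, others will fail on transfer, and twenty picks can easily miss a rare type. These losses would undermine an estimate of proportions or total diversity. However, they can only remove types, so they do not threaten a claim that at least two are present.

A more relevant possibility is that one organism changes colour along the way. Nitrogen starvation and ageing deplete phycobiliproteins, and some strains adjust their pigments to the colour of the light. Colony appearance alone could therefore mislead. Three transfers side by side under white light, followed by measurement in exponential phase, should erase differences inherited from the plate. Excitation spectra also distinguish phycoerythrin-bearing cells from those relying on phycocyanin, rather than merely registering paler cultures. A mutation during culturing could turn a pink lineage green, but it would leave cpcBA identical or nearly so, which does not fit clearly divergent sequences.

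The colour and the DNA could also come from different organisms. Alteromonas has neither phycobiliproteins nor cpcBA, and the helper-only plates check for phototrophs introduced with the helper or medium. A green alga or Prochlorococcus would not explain a phycocyanin spectrum together with a Synechococcus sequence. Substantially mixed colonies would tend to give overlapping Sanger peaks. Primer bias could hide a passenger, but neither that nor reagent contamination plausibly produces two clean sequences that consistently track colour, given blank no-template controls. Finally, pigment genes can move between lineages, so cpcBA is an imperfect guide to species or clade, but the claim requires only a genetic difference.

Given the results described, the conclusion would hold with high confidence, and the risk of a false positive is small. The work should go ahead as planned, and that outcome would support at least two genetically distinct Synechococcus with different pigmentation in the enrichment.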